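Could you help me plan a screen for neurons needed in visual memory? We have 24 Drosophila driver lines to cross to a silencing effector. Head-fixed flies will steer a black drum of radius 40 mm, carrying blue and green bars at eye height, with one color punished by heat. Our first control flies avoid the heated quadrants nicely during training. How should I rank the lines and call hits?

Raise the bars before screening. On black, eye-level patterns can leave even controls with near-zero memory despite good discrimination and heat avoidance, so silencing would have nothing to reduce. Center them at +20°, with edges 7.1 and 23.1 mm above the eye. Level every head, since upward pitch lowers the frontal image on the retina. The best angle may differ in your rig, so first confirm that controls score clearly above zero on heat-off (safe time − punished time)/total time. Then rank lines by their shortfall from parental controls, and retest candidates in fresh flies.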